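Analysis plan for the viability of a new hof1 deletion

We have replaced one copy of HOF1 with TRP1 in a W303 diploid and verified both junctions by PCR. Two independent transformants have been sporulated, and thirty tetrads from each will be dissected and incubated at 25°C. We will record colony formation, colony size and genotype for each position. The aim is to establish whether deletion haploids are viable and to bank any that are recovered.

The obvious first choice, dissection onto YPD, would make HOF1 look essential. At 25°C, rich medium kills W303 hof1Δ spores, whereas synthetic glucose medium supports most of them.

We will therefore place spores directly on synthetic complete glucose agar containing all supplements, including tryptophan so that wild-type sisters grow. Recovery will be calculated as mutant colonies divided by wild-type colonies, with a value near one expected. Because YPD also injures established mutants, scoring and stock cultures will use synthetic medium at 25°C. Every conclusion about viability will specify both medium and temperature.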